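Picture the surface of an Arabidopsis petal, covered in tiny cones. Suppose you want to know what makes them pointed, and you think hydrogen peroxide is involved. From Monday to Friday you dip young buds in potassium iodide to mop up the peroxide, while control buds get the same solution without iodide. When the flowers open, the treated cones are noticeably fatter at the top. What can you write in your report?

Petals given iodide for days tend to show more superoxide signal, even as their peroxide falls. You may have moved two things at once, so you cannot blame peroxide loss alone. Take sibling petals and stain some with CM-H2DCFDA for peroxide and others with dihydroethidium for superoxide. Expect the treated ones to glow brighter with dihydroethidium, and fix that gain on them. Subtract background, then divide treated by control for each dye. Not every lab sees the same thing, so test it yourself. If the signals move oppositely, report a changed balance.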